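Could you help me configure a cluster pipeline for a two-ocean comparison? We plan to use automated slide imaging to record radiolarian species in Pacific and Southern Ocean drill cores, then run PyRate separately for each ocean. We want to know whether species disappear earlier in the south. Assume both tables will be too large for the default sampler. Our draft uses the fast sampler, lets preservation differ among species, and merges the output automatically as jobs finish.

Change two things: run the Gibbs sampler without -mG in both oceans, and halt the pipeline before it merges anything.

With -mG, the option for unequal preservation among lineages, Gibbs chains in PyRate v3 occasionally leap to new values late in a run. That behaviour is known from some large brachiopod and bivalve genus compilations, where omitting the flag closely reproduces Metropolis-Hastings estimates. Species from cores lie outside that range, so treat this as your starting configuration and check it. An unnoticed leap in one ocean could pass for a regional difference.

1. Prepare ten age-randomised inputs per ocean. Use -PPmodeltest, and give a time-variable Poisson model -pP 1.5 0.
2. Schedule 10 million iterations with 10% burn-in, continuing until effective sample sizes pass 200.
3. Have someone review full traces and bin-by-bin overlays of preservation rates.
4. Where replicates diverge widely, resubmit the two extremes, changing only the seeds. A mismatch with their first runs shows nonconvergence and should block merging.

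Compare the oceans once both clear review, declaring that species within each share preservation rates.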